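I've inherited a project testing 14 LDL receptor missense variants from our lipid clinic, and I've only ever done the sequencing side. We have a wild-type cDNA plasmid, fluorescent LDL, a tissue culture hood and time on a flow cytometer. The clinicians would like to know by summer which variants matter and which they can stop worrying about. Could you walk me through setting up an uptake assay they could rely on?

I'd transiently express the variants in LDLR-deficient CHO-ldlA7 cells, or an LDLR knockout line if that is easier to obtain. While making and fully sequencing the constructs, establish the assay with wild type and empty vector, aiming for at least fivefold separation.

Transfect 24-well plates with about 500 ng DNA per well, including a fluorescent marker spectrally distinct from your LDL. After 24 hours, switch to lipoprotein-deficient medium overnight, then add LDL at 10 to 20 µg/mL for four hours at 37°C. Wash cold, detach and collect 10,000 live, single, marker-positive cells. Subtract the empty-vector median and express uptake relative to wild type. Check specificity with excess unlabelled LDL, and never freeze the labelled stock, because it aggregates.

Run three independent transfections, staining parallel wells for surface LDLR to identify trafficking defects. Include known benign and pathogenic variants, ideally at least eleven altogether with one mild folding mutant, and agree thresholds with your diagnostic laboratory beforehand using the ClinGen LDLR guidance. Below 70% of wild type is commonly considered abnormal and above 90% normal.

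Protein-production lines such as HEK293, and possibly CHO, can make a defective receptor look normal, perhaps by folding it better. Whether this affects LDLR is uncertain, so retest apparently normal variants and your controls in liver-derived cells, such as LDLR knockout HepG2. Report disagreements as indeterminate.

Allow four to five months, including retesting. Tell the clinicians that normal uptake alone cannot clear a variant, since cDNA misses splicing effects and overexpression can mask mild defects. Combine it with splice prediction, population frequency and segregation.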